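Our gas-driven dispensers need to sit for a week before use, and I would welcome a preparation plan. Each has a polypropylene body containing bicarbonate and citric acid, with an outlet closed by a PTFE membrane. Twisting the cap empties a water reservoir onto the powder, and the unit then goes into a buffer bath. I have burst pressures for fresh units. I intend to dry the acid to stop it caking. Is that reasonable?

Yes, dry it. Drying costs burst pressure when a reaction depends on the acid's own water and a wet gelatin outlet softens during the resulting delay. Your outlet is PTFE, which keeps its strength in buffer, and your reservoir supplies the reaction water. You have no reason to retain moisture in the powder or add a protective coating.

1. Vacuum-dry the acid to constant mass and let it cool in a closed container.
2. If you started with monohydrate, adjust the weighed amount for the water lost, so that each unit receives the same moles of acid.
3. Mix and fill in dry air, since the powder can pick up moisture again.
4. Check that the reservoirs do not leak, then heat-seal the units in foil.
5. After a week, activate at least five alongside five fresh ones, and compare firing time and burst pressure with your specification.

If the stored powder still cakes, look for moisture escaping from the reservoir or entering through a seal.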